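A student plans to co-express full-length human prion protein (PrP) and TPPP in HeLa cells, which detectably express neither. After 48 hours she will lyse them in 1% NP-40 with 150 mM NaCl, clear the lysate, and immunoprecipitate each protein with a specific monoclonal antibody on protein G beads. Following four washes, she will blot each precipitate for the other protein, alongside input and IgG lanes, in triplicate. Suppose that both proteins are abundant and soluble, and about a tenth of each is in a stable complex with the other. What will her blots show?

In co-immunoprecipitation, an antibody captures its target together with anything stably bound to it. NP-40 at physiological salt dissolves membranes while preserving most stable complexes, and washing removes unbound protein.

Her blots will therefore show co-precipitation in both directions. The PrP precipitate will contain TPPP at about 25 kDa, and the TPPP precipitate will contain PrP, probably as a spread of glycoforms at roughly 27–37 kDa. Both proteins will be strong in the input and absent or faint in the IgG controls, consistently across the triplicates.

Having only a tenth in the complex is no obstacle when the proteins are abundant. If she captures about half of the target, roughly 5% of the partner comes with it, giving a band comparable to a 5% input lane.

Antibody light chain also runs near 25 kDa and may appear if her secondary recognizes it. The IgG lane will identify it, and a heavy-chain-specific secondary avoids the overlap. She should correctly conclude that the two proteins associate in the lysate.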